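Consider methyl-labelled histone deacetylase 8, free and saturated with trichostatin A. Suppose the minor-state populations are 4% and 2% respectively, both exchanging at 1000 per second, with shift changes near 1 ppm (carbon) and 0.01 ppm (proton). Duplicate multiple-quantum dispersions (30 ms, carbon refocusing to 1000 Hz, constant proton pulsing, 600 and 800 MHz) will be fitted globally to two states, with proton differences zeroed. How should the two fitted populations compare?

What matters is whether the curves can separate population from shift difference. A 1 ppm carbon change is about 940 rad/s at 600 MHz and 1,260 rad/s at 800 MHz, comparable to your exchange rate of 1,000 per second. You are therefore in intermediate exchange, away from the fast limit where only the product of population and squared shift difference is measurable. The curve shapes and their field dependence should separate the two in a global fit.

The signal is also ample. Roughly, the exchange contribution at 4% is 19 per second at 600 MHz and 24 at 800 MHz, with about half those values at 2%. Over 30 ms, even the smaller dispersion changes intensities by about a quarter. Refocusing to 1,000 Hz quenches nearly all of it, so both the decay and the plateau are sampled.

Zeroing the proton differences deserves a check, because multiple-quantum relaxation depends on both nuclei. Here 0.01 ppm is only about 40 to 50 rad/s, or 4% of the carbon difference. It moves the zero- and double-quantum frequencies in opposite directions, so its first-order effects largely cancel. The remaining contribution is roughly 0.1 per second or less, against dispersions of 10 to 25. Proton changes would need to approach 0.1 ppm to matter appreciably. Because proton pulsing is constant, it should not add an artefact that varies with carbon refocusing frequency.

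You should recover approximately 4% for the free enzyme and 2% for the trichostatin A complex, with exchange rates near 1,000 per second in both. Fit each sample with its own population and rate, sharing those across its methyls and both fields. The roughly twofold reduction can be read as a real depletion of the minor state, corresponding to about 0.4 kcal/mol of relative destabilization near room temperature.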